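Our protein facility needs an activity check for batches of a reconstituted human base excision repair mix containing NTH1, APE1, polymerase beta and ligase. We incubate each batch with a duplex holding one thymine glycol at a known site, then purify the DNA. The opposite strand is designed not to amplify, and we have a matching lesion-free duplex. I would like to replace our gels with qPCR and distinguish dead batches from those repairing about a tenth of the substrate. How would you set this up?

Your weak batches make background the deciding issue. With conventional flanking primers, lesion bypass can make a dead batch appear to repair several percent of its substrate.

1. Lay the test primer over the damage so that its second-to-last base, an A, faces the thymine glycol. Its last base should pair with the lesion's 5′ neighbor. Although this looks like a bridge, it holds unrepaired DNA back by around five to six cycles.
2. Amplify with Taq that has no proofreading enzyme blended in. Proofreading erases all but about a cycle of that delay.
3. Verify the placement, which is not established across sequences, by screening endpoints −1 through +2 on both pure duplexes.
4. To lower background further, run ten touchdown cycles from 64 to 60 °C, followed by thirty at 60 °C.
5. Normalize to a lesion-free amplicon on the same molecule and then to the undamaged duplex to obtain ΔΔCt. With efficient doubling, calculate f = 2^(−ΔΔCt) and report (f − b)/(1 − b), taking b from untreated damaged substrate.

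Before judging batches, confirm that a mixture containing 10% undamaged DNA reads clearly above background.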